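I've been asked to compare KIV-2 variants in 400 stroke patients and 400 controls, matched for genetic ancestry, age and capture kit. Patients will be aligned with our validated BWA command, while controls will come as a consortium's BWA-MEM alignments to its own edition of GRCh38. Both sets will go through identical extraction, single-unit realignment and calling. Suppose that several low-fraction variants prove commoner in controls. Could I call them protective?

Population structure would be the standard doubt, but the ancestry matching addresses that. What I notice is that an early allocation step differs exactly along the line of my comparison. An allocation leaves its mark on everything downstream, because later steps work only on their allotted share.

In this case the genome alignment allots reads to KIV-2 or to its near twins, and a different reference or different options may shift that allotment. Extra reads from a neighbouring kringle would give the controls false variants, which I would read as protection. Missing reads could equally produce apparent risk variants in patients. I can't predict which will prevail, so the supposed result would not distinguish biology from processing.

Identical realignment to one unit does not make these groups comparable, nor does sharing an aligner's name carry our validation over. I need the controls' raw reads, or their complete BAMs grouped by read name and turned into paired FASTQ. I'll map all of them to the whole genome with our exact version, options and reference, then extract and compare. An association that is real should survive that.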